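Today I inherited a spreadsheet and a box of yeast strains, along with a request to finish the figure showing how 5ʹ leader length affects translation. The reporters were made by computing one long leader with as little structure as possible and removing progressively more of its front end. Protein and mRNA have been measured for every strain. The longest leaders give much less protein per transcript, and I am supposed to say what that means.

Numbers like these can arise when a program escapes base pairing by piling up cytosines, creating short repressive motifs. Each extension then adds inhibition along with distance, while each truncation exposes a different cap end.

I will count those motifs against length, then rebuild without them or upstream start codons, changing length only between a constant first 45 nucleotides and a constant start context. Going from 50 to 500 nucleotides should cost about half the output, though evidence for that figure is narrow. Anything much steeper calls for swapping suspect segments at equal length.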